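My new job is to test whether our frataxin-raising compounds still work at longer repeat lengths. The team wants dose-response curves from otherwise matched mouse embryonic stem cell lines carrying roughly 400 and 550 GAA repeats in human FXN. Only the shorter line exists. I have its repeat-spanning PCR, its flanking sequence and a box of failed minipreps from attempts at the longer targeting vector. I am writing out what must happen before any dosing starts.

Everything depends on obtaining the second line, and I can make it from the first. The choice that matters most is the enzyme. My instinct is to protect the tract by using a nickase, as people do at C9orf72, but at FXN that may give no expansions. A full break beside this repeat usually leaves its length intact and occasionally adds about 100–240 copies. I will therefore use wild-type Cas9.

First, I will design a guide to cut unique DNA about 15 bp from the repeat, piloting one on each side separately if I can. I will combine 120 pmol of protein with 230 pmol of guide RNA, let the complex form, and electroporate two million cells without donor or selection. Untreated cells will be subcloned in parallel.

The cells go onto feeders, then onto gelatin on day two, and I pick on day ten. To be 95% sure of one hit at frequency p, I need ln(0.05)/ln(1−p) colonies. A working guess of 3% calls for about 100, but 1% calls for 300. I will take 300, since some gains will miss my target length.

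Next comes PCR across the tract, with the parent in a neighbouring lane. Larger bands are candidates. An absent band could just mean a lost primer site, so it does not count. Long reads will establish length, purity and whether a clone is mosaic.

Finally, I will sequence both flanks. Small cut-site indels are likely and could affect expression, so siblings that were cut without expanding belong on the dosing plates too. If I need a second round, I must recheck the guide target.

My expected yield has little evidence behind it, and other labs have had mixed outcomes. I will compare the first plate with the untreated subclones and update p before promising a dosing date.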